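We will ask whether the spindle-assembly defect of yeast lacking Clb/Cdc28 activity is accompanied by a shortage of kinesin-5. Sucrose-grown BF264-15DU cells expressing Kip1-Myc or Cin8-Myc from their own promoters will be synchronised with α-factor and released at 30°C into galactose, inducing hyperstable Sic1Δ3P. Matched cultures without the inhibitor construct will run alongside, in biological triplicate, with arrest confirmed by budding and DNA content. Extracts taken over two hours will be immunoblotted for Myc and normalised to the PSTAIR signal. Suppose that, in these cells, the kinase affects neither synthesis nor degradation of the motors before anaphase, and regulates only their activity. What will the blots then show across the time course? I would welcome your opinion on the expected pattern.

The blots should show no shortage of either motor. Kip1-Myc and Cin8-Myc, normalised to PSTAIR, should start low in α-factor, rise after release, and accumulate similarly in both cultures until the controls reach anaphase.

This follows because abundance depends on synthesis and degradation, and on your supposition the kinase alters neither during that interval. A motor that is present but inactive gives just as much Myc signal. Lost phosphorylation might slightly change band mobility, so quantify the whole band. PSTAIR is a suitable reference because Sic1 inhibits Cdc28 without removing it.

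Late in the course, control levels may dip as those cells pass through anaphase and mitotic exit and destroy the motors, while arrested cells should stay level or keep accumulating them. Use the budding and DNA data to identify the comparable earlier samples.

Another strain might behave differently, but that would require different wiring of core cell-cycle controls, and it cannot change a comparison made within BF264-15DU. Normal motor levels would mean that the spindle defect arises despite an adequate supply of kinesin-5.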